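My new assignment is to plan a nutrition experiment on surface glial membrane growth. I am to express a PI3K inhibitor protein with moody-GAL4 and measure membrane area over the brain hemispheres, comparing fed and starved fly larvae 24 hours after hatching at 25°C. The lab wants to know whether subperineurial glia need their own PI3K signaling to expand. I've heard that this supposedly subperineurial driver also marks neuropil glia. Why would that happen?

The pattern itself is clear for my fed group. The driver labels most subperineurial glia, a little under half of neuropil glia and no other glia. Out of around 100 glia in a hemisphere, I should expect about 15 labeled cells that I wasn't aiming for.

In all likelihood, the driver is simply switched on in both cell types at this age. Less plausibly, the neuropil signal is a holdover of reporter made in the embryo, or comes from a trickle of GAL4 that wouldn't deliver a meaningful dose of inhibitor. I'll plan on the inhibitor reaching both.

Does measuring only the surface get me out of this? No, because I'm perturbing cells, and inhibited neuropil glia could influence surface growth indirectly. Reduced area alone wouldn't show that subperineurial glia need their own signaling. Nor can I assume that starved animals share the fed pattern.

Here is what I need to do.

1. I'll cross our driver stock to UAS-histone-RFP and split the hatchlings between the two diets at 25°C.

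2. At 24 hours, I'll dissect and stain for Repo, aiming for ten hemispheres per diet.

3. With RFP switched off in the viewer, I'll classify all the glial nuclei by form and position. Subperineurial glia lie at the surface, cortex glia among neuroblasts and neuronal cell bodies, and neuropil glia along the neuropil's edge.

4. With RFP back on, I'll divide labeled nuclei by total nuclei for each subtype. I'll also divide labeled subperineurial nuclei by all labeled nuclei, keeping the diets separate.

5. Since the lab cares about the subtype, I'll look for a driver or GAL80 that spares neuropil glia, verify it and try the inhibition again. A growth defect that remains would argue for a subperineurial requirement.

The reporter cross goes first. Until I can separate the populations, I'll ascribe any growth defect to PI3K inhibition in the whole labeled group, naming its members for each diet.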